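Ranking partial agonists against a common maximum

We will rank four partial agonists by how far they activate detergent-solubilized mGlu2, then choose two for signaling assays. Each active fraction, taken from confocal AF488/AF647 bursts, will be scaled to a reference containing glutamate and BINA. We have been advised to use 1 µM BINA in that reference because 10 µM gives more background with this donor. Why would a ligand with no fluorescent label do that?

The source of the light is unsettled. It may be BINA itself, an impurity or the stock solvent. What happens is that adding BINA to these samples raises the fluorescent background under 488 nm excitation, a finding that rests on working experience and not on a measured comparison. Weak emission is enough, because 10 µM ligand outnumbers 100 pM receptor 100,000 to one. Using less of the same stock reduces all three candidates, so the plan does not depend on identifying the emitter.

Each score will be (test − ligand-free)/(reference − ligand-free), using active fractions throughout. A reference with poorly resolved bursts would therefore compromise every score. At 1 µM BINA, bursts separate from background, and the flytrap domains still reorient fully with saturating glutamate. The 10 µM dose remains appropriate for Cy3B or AF546 excited at 535 nm, and any comparison with those sensors will state both doses.

All four compounds will be scaled to an AF488 reference recorded in 10 mM glutamate plus 1 µM BINA.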